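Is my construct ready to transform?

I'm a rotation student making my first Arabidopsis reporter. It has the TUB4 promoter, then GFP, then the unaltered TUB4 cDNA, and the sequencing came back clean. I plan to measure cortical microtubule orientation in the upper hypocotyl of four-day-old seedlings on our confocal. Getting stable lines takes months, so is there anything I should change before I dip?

Go ahead and dip. You would want to change Thr166 to alanine if you were imaging roots, because wild-type GFP-TUB4 remains cytosolic there. Your measurements are in the hypocotyl, and shoot cells incorporate the ordinary fusion into their microtubules, so the substitution is unnecessary. Stay with the native promoter, as 35S expression of this fusion weakens seedlings. Look through about ten independent lines in the upper hypocotyl, choose those with clean filaments over little background, and make sure they grow like untransformed plants without twisting.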